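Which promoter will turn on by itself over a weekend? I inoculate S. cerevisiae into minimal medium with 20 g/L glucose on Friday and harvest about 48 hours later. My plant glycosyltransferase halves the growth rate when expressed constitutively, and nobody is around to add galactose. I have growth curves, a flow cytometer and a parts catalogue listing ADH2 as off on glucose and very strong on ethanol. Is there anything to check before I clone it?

Yes, check it in your own batch, and expect SSA1 to be a better bet. The catalogue describes yeast raised on ethanol. Yours will reach ethanol by exhausting glucose, after which ADH2 can be around thirtyfold weaker. The reason is unsettled, although reduced protein synthesis may penalise a promoter that starts late. SSA1 and HXT7 climb across the transition, topping out at roughly 48 and 24 hours respectively.

Put all three ahead of GFP, with one terminator and one integration site, and grow them beside TEF1-GFP and a strain without GFP. Use your medium plus 100 mM MES. Do this on weekdays, since you need early samples, four-hourly samples around the shift and more until harvest. Glucose and ethanol assays will locate the shift.

Run 5,000 to 10,000 fresh cells per sample. Divide mean fluorescence by sqrt(mean forward scatter × mean side scatter), and express that as a percentage above the GFP-free value. You want a quiet start and a high finish.

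SSA1 responds to stress and its support is limited to reporter data, so check leakiness, growth and enzyme yield with your two best promoters.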